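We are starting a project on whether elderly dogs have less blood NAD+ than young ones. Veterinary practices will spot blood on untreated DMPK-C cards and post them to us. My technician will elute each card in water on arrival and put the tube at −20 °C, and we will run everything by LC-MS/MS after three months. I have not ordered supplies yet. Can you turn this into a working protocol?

The most important change is to inactivate enzymes before anything goes into the freezer. NAD+ readings drop while blood sits on a card, yet they can double or more in frozen water eluates, probably because enzymes survive drying and make NAD+ from related metabolites. A depleted dog could then look normal, and differences in storage could pass for an effect of age.

1. Order guanidinium-coated cards, such as DMPK-B, which protect against the rise. A detergent coating is not enough.
2. Have the practices refrigerate the dried cards and ship them cold, then extract promptly. Expect untreated cards to lose around 40% in two days at room temperature. Even guanidinium cards lose about a fifth in a refrigerated month.
3. Elute in water containing labelled internal standard. Unless you inject at once, add two volumes of acetonitrile before freezing, for example 200 µL to 100 µL of eluate. A red eluate contains protein and may still have active enzymes.
4. Test card storage and extract storage separately. Use several dogs, including some with low NAD+, and cover your longest shipping delay and the full three months of freezing. Calculate stability as 100 × stored concentration / initial concentration, and accept 85–115%. A gain beyond that range is as much a failure as a loss.
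5. Compare the complete procedure with immediately extracted blood from the same draws, especially near any value you will call low.

If any tubes do get frozen in water from untreated cards, adding solvent later will not restore them, and no single correction factor will serve. Resample those dogs, or extract spare spots whose storage you have validated.

This advice rests on limited evidence from healthy human blood. The size and timing of the changes in dogs are uncertain, so complete steps 4 and 5 before relying on the protocol.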